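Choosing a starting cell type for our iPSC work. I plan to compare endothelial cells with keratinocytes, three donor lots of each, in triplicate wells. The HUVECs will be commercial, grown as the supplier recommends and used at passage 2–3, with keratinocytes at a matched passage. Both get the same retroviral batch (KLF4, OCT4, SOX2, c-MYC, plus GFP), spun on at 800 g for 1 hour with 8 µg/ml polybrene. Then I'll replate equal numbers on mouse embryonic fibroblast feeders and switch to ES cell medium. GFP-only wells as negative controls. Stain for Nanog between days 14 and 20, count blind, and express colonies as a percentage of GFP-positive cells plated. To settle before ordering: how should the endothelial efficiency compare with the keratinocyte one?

The readout responds to antibody binding to Nanog in cells that have grown into a colony. Nanog is absent from the viral cocktail, so a strong nuclear signal reflects activation of the endogenous gene.

Endothelial cells can show some Nanog staining without being pluripotent, which could inflate their score. To matter, however, that background would have to appear as compact, bright, ES-like colonies. Without reprogramming, the wells would contain scattered or flat cells with weak staining at most, as the GFP-only controls should show. Confusion is therefore unlikely.

Signal could instead be hidden by poor delivery, since GFP does not guarantee receipt of all four factors. Many endothelial media contain heparin, which can counteract polybrene and impede retroviral entry. Reversing the ranking would require appreciably poorer HUVEC transduction, which would show in the GFP-positive fraction. HUVECs normally transduce well by spinfection, and omitting heparin during that step is easy.

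The biology then sets the expectation. Both types reprogram readily compared with fibroblasts. Keratinocytes benefit from already being epithelial, but tend to differentiate in the higher calcium of ES medium. Early-passage HUVECs are neonatal, proliferate vigorously and tolerate the transfer well.

HUVECs should most likely match or exceed keratinocytes, with a best estimate of about twofold higher. Rough planning figures are 1–3% of GFP-positive cells for HUVECs and up to about 1% for keratinocytes, with absolute values depending strongly on viral titre. The comparison can go ahead as designed, using neonatal keratinocytes to match donor age and staining both types on the same day.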